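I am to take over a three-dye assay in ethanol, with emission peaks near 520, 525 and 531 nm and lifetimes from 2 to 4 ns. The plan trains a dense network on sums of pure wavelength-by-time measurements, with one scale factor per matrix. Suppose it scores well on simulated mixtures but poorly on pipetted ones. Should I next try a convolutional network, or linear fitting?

Both alternatives change the calculation while keeping its input. Methods fed the same misleading cue tend to fail alike, and their agreement then looks like confirmation. I recall that antibodies from different suppliers can pick the same wrong band on a blot, probably because they recognise overlapping regions and share a cross-reaction.

My shared cue would be spectral shape. The network probably prefers it to the subtler decay differences, although real mixtures depart slightly from summed spectra. All three methods could inflate the same dye, and I would end up blaming my pipetting.

So I will change the normalization first. I will sum the references, divide each channel's decay by its own peak height, and drop the dim channels, whose noise that division would magnify. The same mask and scaling will apply to real data. Since this remedy has had little testing, I will retrain and see whether the error on pipetted mixtures actually falls.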